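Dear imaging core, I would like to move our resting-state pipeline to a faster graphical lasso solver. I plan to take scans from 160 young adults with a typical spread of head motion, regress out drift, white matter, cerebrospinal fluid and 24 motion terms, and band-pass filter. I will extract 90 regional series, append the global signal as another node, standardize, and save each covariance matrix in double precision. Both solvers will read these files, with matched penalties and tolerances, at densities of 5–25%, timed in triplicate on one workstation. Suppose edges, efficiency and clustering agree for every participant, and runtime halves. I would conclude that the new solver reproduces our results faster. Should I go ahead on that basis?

The claim here is that two solvers return the same answer from the same inputs, so each risk matters only if it could undermine that comparison.

Graphical lasso is easiest to solve with many independent observations and variables that are not nearly redundant. These data depart from that ideal. Filtering and nuisance regression reduce the effective degrees of freedom, and the global signal may be close to a weighted average of the 90 regions. The covariance matrices could therefore be poorly conditioned or even singular. However, with a positive penalty and standardized variables, the problem still has a unique solution. Poor conditioning could slow convergence or expose numerical differences, but those would appear as disagreement or longer runtimes. Agreement on these matrices would show that the new solver handles the difficulty the pipeline actually presents.

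Including the global signal also changes the meaning of the edges, since each is conditional on that node, and it may affect efficiency and clustering. Residual head motion could likewise bias connectivity. Both bear on biological interpretation, but they reach the two solvers identically, and no biological claim is being made.

Implementation differences, such as penalty scaling or the definition of a stopping tolerance, could make one solver seem faster because it does less work. Yet any consequential difference should alter the edges somewhere among 160 participants across densities of 5–25%. Comparing the edges themselves also prevents similar summary measures from hiding different networks. Shared double-precision files remove input rounding as a concern, and a halving of runtime in repeated runs on one workstation is unlikely to be timing noise.

None of these risks materially threatens the stated conclusion, so the comparison should go ahead as planned. Given the supposed results, it would be safe to conclude with high confidence that the new solver reproduces this pipeline's results faster over the tested densities.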